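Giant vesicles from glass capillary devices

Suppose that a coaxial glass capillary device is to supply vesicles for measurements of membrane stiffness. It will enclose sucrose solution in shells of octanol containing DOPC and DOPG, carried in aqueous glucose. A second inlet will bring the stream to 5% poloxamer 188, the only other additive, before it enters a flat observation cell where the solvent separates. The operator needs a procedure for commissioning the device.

Commission the device by comparing intact vesicle yields at 5% and 0.1% w/v poloxamer, fed through the same inlet. Label the membrane, enclose a dye, and tally filled vesicles with and without oil caps separately.

Solvent separation is an inadequate criterion, because it also occurs when membranes break. Glycerol-free DOPC/DOPG droplets of about 16 µm can almost all rupture during dewetting at 5%, leaving oil drops, few vesicles and fluorescent surroundings. Outcomes vary between laboratories for unknown reasons, so in a capillary device this is a risk to check.

Rupture at both levels directs attention to osmotic balance or handling. Rupture at 5% alone calls for a complete salt-free formulation, with downstream addition abandoned. The carrier contains 0.5 M glucose and 0.1% poloxamer, and the core 0.5 M sucrose and 0.02%, both at pH 7.6. The octanol contains 25 mg/mL 2:1 DOPG:DOPC. Start with droplets 1.2 times the cell's height, traveling near 1 mm/s for about 30 seconds.

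Should caps persist, try one minute at 2,000 × g and recount. Accept the device when it delivers enough filled, oil-free vesicles.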